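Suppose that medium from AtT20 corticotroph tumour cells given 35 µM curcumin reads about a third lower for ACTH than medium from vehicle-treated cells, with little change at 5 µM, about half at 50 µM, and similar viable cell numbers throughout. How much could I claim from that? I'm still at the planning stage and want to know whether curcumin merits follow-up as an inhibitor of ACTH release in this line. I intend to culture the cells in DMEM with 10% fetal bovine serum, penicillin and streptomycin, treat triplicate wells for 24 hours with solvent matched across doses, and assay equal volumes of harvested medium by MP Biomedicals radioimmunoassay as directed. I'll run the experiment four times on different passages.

My first thought is that curcumin travels into the assay with the medium, at up to 50 µM against picomolar tracer. Its colour and fluorescence cannot affect iodine-125 counting, though, so it would have to disturb binding or precipitation. In a competitive assay, weakening either lowers the bound counts and reads as more ACTH, the opposite of this result. Much of the curcumin will also be albumin-bound or degraded after 24 hours, so a false halving seems unlikely.

Next I wonder whether the assay runs out of range. As a rough estimate, a few hundred thousand AtT20 cells could put tens of nanograms or more into a millilitre in a day, whereas plasma ACTH kits top out at around one nanogram per millilitre. I would expect to dilute roughly a hundredfold, choosing the factor from a pilot series, which also takes curcumin to 0.5 µM or less. Saturation would tend to flatten differences, so it would not explain a graded fall read within the standards.

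Then I ask what accumulates over 24 hours. Cell loss would need to approach a third to a half to explain the readings, and similar viable counts argue against that. But hormone synthesis, processing and secretion take place over hours, so a day's collection reflects all three. Making less POMC could easily lower medium ACTH this much without any block of exocytosis.

If the pattern holds across the four passages, I would claim that curcumin dose-dependently reduces basal 24-hour output of immunoreactive ACTH from AtT20 cells, by about a third at 35 µM and half at 50 µM, without a matching loss of viable cells. That merits follow-up. I would next measure cellular ACTH, Pomc mRNA and short-term stimulated secretion to learn whether production or release itself is affected.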